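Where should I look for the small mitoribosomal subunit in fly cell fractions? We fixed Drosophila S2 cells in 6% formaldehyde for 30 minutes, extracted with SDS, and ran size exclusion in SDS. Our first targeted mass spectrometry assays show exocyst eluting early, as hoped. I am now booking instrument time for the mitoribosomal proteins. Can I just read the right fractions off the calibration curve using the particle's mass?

Include the late fractions, because monomers are likely. SDS frees any subunit that isn't covalently linked, and mitochondrial matrix complexes can stay unlinked even at your dose. Exocyst cannot vouch for that compartment.

Check the matrix first by measuring several mitoribosomal proteins across the run. Divide their apparent masses, calibrated in SDS, by their monomer masses. If the ratios are near one while a native extract shows an intact particle, crosslinking was probably insufficient, so use the native separation. This expectation comes from limited human cell evidence and needs that check in flies.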